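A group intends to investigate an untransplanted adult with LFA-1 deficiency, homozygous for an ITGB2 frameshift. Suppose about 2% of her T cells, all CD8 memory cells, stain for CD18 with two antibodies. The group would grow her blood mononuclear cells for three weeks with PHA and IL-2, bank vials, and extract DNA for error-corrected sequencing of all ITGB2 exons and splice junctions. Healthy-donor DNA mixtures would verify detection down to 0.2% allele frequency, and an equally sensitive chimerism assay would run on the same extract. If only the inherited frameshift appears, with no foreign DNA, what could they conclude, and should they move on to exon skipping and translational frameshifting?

Staining with two antibodies, confined to CD8 memory cells, suggests real CD18 on one or a few expanded clones. The leading explanation is somatic reversion or a second mutation restoring the reading frame, with maternal or transfusion-derived cells as an alternative. If 2% of T cells carry one corrected allele, that is about 1% of T-cell alleles, only five times the validated detection limit.

That margin applies to the blood as drawn, whereas the DNA would come from whatever grows over three weeks. Expanded CD8 memory clones, especially after a lifetime of infections, may be highly differentiated and divide poorly or die under PHA and IL-2. Restored LFA-1 might instead give them an advantage, but nothing here establishes which way it would go. Falling just three doublings behind the other cells would take 1% to about 0.13%, below the limit.

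The donor mixtures would not reveal this loss, because they show only that the assay detects an allele present in the tube. Error correction cannot recover missing cells either. The chimerism assay uses the same extract, so foreign cells could disappear in the same way, and both negatives could share a single cause.

The group could therefore conclude only that the cultured population contained no detectable corrective variant in the sequenced regions and no detectable foreign DNA. They could not conclude that the CD18-positive cells lacked them. Exon skipping or translational frameshifting without any DNA change would also need to explain why expression is restricted to so small a subset, which a clonal genetic event does naturally.

They should hold off on those mechanisms and sort CD18-positive and CD18-negative CD8 memory cells from uncultured blood, then run both assays on each fraction. An ordinary draw should yield thousands of positive cells, in which a single corrected allele would approach 50%. If a restoring variant or foreign genotype tracks with staining, they should pursue that. If the purified positive cells are hers and show only the inherited frameshift, moving on to splicing and translation is justified.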